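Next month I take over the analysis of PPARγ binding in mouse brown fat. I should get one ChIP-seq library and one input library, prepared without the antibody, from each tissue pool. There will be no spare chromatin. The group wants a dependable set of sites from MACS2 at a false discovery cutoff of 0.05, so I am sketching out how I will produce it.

Ordinarily I'd supply the input and trust the output, but that assumes a control can only prune. It can also add: input raises the peak count about eightfold in one human liver dataset for another factor, FXR. If that carries over to brown fat, I could hand over many sites that barely clear their surroundings.

I'll therefore call each pool with and without `-c`, holding everything else fixed, and drop blacklisted artifact regions. I'll compare locations, since even a falling total can conceal additions. With few additions, I keep input. With many, I check input depth and ask whether they contain the PPARγ motif clearly more often than matched random DNA. If so, I still keep input. If they're mainly flat and motif-poor, my first attempt will be the no-control list after removing peaks with matching input pileups, since that needs no chromatin.

My supervisor asks, "Can you promise that screening will fix it in our tissue?"

No, it is an unproven remedy here. I'll inspect the screened list in the same way and deliver it if it does better while retaining established targets such as Fabp4.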